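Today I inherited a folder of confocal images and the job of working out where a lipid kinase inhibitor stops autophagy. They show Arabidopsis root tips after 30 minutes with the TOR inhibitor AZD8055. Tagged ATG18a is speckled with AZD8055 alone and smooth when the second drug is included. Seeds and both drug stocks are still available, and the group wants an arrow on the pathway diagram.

I should fractionate roots given exactly these treatments, and assay ATG8 lipidation, before drawing any arrow. Smooth fluorescence tells me only that no cluster stands out. ATG18a might be piling up on tiny membranes that never grow.

I'll need uninduced roots, AZD8055 plus vehicle, and both drugs together, all at 30 minutes. After homogenizing in cold, detergent-free sucrose buffer, I'll do two 15-minute spins at 1,600 × g, set lysate aside, and pellet for 20 minutes at 137,000 × g. Every fraction gets probed for ATG18a, ATG12–ATG5, PIP2;7 and soluble UGPase. My key number is pellet target/PIP2;7 relative to vehicle. For ATG8–PE, I'll run a 13% gel with 6 M urea and an atg5 null lane.

If early proteins leave the pellet with totals unchanged, my arrow goes at recruitment or retention. If they remain and ATG8–PE drops, it goes after binding, no later than lipidation. If both remain, I'll suspect assembly. It stays dashed until I've checked aggregation and viability and have genetic support, because this inhibitor may hit other targets.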